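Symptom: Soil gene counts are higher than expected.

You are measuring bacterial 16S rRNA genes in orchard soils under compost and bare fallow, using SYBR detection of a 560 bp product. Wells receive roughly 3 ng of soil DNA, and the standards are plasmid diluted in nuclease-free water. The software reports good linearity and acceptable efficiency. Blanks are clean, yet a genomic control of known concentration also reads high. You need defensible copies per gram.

Likely cause: The standards may be underperforming. Long targets can amplify inefficiently when total DNA is very scarce, making DNA-rich wells read severalfold high or worse. An acceptable standard curve can hide this. Soil inhibitors are the tempting suspect, but they would ordinarily lower the counts.

Diagnosis: Export the run with baseline subtraction off and ROX normalization on, if used. Have LinRegPCR or similar software set individual baselines, then fit a line to log10 fluorescence versus cycle for four to six exponential cycles. Convert it with efficiency (%) = 100 × (10^slope − 1). Lower values in standards than in soils point to this fault. So do copy numbers that shift as you move the threshold over a tenfold range.

Remedy:

1. Select a background DNA that your primers cannot bind. Purified pUC19 is easy to check by sequence, but with 16S primers watch for residual host DNA. Salmon sperm DNA is an alternative.
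2. Mix it into the master mix used for the whole plate, controls included. Start at 0.05 ng/µL final: 10 µL of 2x mix, primers at 0.2–0.4 µM each, 1 µL of 1 ng/µL carrier, and template plus water to 20 µL. Do not rely on BSA or on treating just the standards.
3. Titrate 0, 0.025, 0.05 and 0.1 ng/µL with concentrated and dilute standards and a few soils. Use the least that makes per-well efficiencies agree at 70–110%. Beyond 0.1 ng/µL, readings often exceed 100% artificially.
4. Cut the standard plasmid to linear form, because circular template may leave some overestimate. It still needs carrier.

Verification: Look for threshold-stable counts, negative carrier blanks and unaltered melt peaks. Remeasure the genomic control at high and low input, and assess inhibition in its own test.

Limits: This fix comes from a single laboratory, and some master mixes show no response. Expect little gain with short amplicons. Probe assays are untested.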